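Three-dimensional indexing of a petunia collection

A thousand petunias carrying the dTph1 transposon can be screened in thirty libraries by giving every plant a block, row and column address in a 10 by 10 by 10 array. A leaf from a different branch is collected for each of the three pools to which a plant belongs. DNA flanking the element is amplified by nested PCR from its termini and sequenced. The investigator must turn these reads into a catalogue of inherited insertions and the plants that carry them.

The reads originate from junctions competing in one reaction, each with its own flanking sequence. Relative efficiency e becomes relative yield e^n over n cycles, so a junction copied about a tenth less efficiently ends up nearly a hundredfold rarer after 40 cycles. The two ends of one insertion can differ this much. Requiring both, or expecting a standard heterozygous count, therefore removes genuine insertions.

A junction does keep its efficiency from pool to pool. The decisive evidence is thus its recurrence in all three dimensions, which represent separate branches.

Begin by confirming the transposon bases beyond the primer and requiring alignment to begin near the junction. Retain reads with up to four equally good placements, select the best-supported location for each insertion, and flag ties. Since dTph1 duplicates eight bases, move reverse-read starts seven bases left. Sum the two ends, treating the second as optional support. Merge positions within about three bases only when they share pools.

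Next, calculate normalized count = raw count × mean pool total / this pool's total. Derive a low floor from background in unrelated pools. Call every site that exceeds it in exactly one block, one row and one column, without requiring closely matched counts. Sites in a single dimension are probably somatic, while those in two are unresolved. Ubiquitous sites are ancestral, and sites with several addresses in every dimension are shared insertions requiring individual genotyping.

Finally, check that counts correlate between dimensions and that calls spread evenly over pools. Examine addresses where pools rich in single-dimension sites intersect, since these may mark plants with active transposition. Use inactive plants where possible, and never draw all three samples from one branch. The extent of end bias varies with protocol and should be measured among the accepted calls. Progeny tests, including faint and one-ended sites, establish actual inheritance.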